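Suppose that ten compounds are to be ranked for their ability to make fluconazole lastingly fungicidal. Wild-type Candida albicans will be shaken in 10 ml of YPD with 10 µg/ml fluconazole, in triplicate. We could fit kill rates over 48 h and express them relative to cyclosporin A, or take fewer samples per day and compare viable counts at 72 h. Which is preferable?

The first design uses the beginning of a long treatment to forecast its end. Living systems often become less affected while treatment continues, probably through adaptation, so such forecasts run high. Dividing lung cells kept in chromate for weeks, for example, can contain far less chromium than on the first day, although nobody knows why.

Here the forecast rests on the downward slope, which describes the cells that die and says little about those left. If they resume growth, a steep slope will have promoted the wrong compound.

Choose the second design, because fast killing need not last. Cyclosporin A at 1 µg/ml matches brefeldin A at 15 µg/ml after one day, yet shows unexplained regrowth after three, when brefeldin cultures remain at the detection limit. Begin near 10⁵ CFU/ml and plate washed samples on drug-free agar at 0, 24, 48 and 72 h. Rank by the log drop from first count to last, taking three logs as fungicidal, and include brefeldin as the benchmark for sustained killing.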